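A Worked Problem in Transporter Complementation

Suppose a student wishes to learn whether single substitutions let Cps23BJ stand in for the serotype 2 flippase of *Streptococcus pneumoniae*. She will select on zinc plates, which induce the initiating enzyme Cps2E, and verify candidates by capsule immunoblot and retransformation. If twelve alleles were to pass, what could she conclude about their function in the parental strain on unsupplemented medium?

Only about four should be expected to work there. Most Cps23BJ variants verified with zinc-induced entry cannot support growth with native entry, and neither of her checks reveals which.

She must move each allele to the flippase locus of a strain with natively controlled Cps2E, protected by an induced copy of the native flippase. She then plates dilutions on her intended medium with and without inducer, alongside native and unmutated foreign controls. An allele counts as a replacement if it supports uninduced growth and, after the potentially leaky protective copy is deleted, both growth and capsule production.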